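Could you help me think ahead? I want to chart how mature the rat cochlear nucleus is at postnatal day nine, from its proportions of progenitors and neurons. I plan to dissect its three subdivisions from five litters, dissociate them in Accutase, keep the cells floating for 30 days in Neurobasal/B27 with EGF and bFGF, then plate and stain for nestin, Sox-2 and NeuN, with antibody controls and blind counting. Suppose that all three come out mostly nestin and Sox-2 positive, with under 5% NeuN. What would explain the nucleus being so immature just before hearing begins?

The first thing to ask is whether the cells you stain still represent the tissue you dissected. For their proportions to carry over, neurons and progenitors would have to survive and multiply at similar rates and keep their identities for a month. Your conditions work against all of that.

Dissociation tears off axons and dendrites, killing many neurons. The survivors do not divide, and they fare poorly in suspension. Meanwhile, EGF and bFGF drive progenitors to proliferate as neurospheres and discourage differentiation. They can also push young astrocytes, which already express Sox-2, towards a nestin-positive state. As a rough illustration, a population starting at 1% and doubling every three days would expand a thousandfold and make up about 90% of the culture, even if no other cell died.

All three subdivisions would therefore converge on much the same result, however different they were at the start. Antibody controls and blind counting will give you an accurate description of the culture, but cannot recover the original proportions. In the animal, cochlear nucleus neurons are mostly born before birth, and by day nine they are postmitotic and receiving auditory nerve synapses, although their connections are still maturing.

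To chart maturity, fix day-nine brainstems and count cells stereologically in sections of each subdivision. Stain for NeuN, Sox-2 and Ki-67, with glial markers such as Aldh1L1 and Olig2 so that Sox-2-positive glia are not all scored as progenitors. Younger and older animals would give you a scale for comparison.

Your result would be explained by a month of selection and expansion in culture. It would show that each subdivision contains cells able to grow as progenitors under these conditions, but would give no evidence that the nucleus itself is unusually immature.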